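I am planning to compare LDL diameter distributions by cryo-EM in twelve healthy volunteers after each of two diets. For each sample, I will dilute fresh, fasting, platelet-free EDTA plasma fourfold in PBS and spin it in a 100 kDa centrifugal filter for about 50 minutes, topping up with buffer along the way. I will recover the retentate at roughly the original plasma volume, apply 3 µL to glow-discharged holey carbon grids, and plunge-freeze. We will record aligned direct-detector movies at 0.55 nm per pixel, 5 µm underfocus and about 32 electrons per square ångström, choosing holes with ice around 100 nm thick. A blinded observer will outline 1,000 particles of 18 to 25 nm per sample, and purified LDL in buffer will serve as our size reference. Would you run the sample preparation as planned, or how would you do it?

Your imaging settings are reasonable for objects this large. An LDL particle spans about forty pixels, the ice is thick enough to avoid squeezing it, and although strong underfocus adds edge fringes, these should affect both diets alike. Fasting and platelet removal reduce large contaminants, and plasma contains plenty of LDL.

What else will be in that ice? Outlining LDL works well against buffer, but plasma carries about 70 mg/mL of protein. Your filter retains immunoglobulins, fibrinogen and HDL. Albumin, at 66 kDa, looks as though it should pass, but a nominal 100 kDa cutoff is not sharp, and much of it is usually retained, especially as protein builds up on the membrane. Topping up helps only with what gets through. Returning to the original volume then restores everything retained to roughly its plasma concentration.

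Albumin at 40 mg/mL amounts to about 36,000 molecules per square micrometre in 100 nm of ice. That puts more than a dozen over the footprint of each LDL particle. Even if you removed half, the rest would overlap its edge, along with the larger proteins. LDL is mostly lipid and has weak contrast, so you would be tracing a faint boundary through a mottled background. More dose would not remove that background, and enough dilution to clear it would leave few particles per image.

You might still recognise LDL, but a diet effect may be under a nanometre. Uncertain outlines would broaden the distributions, and the observer would probably favour larger, clearer particles, underrepresenting small LDL. Your purified reference would look excellent and reveal none of this.

I can't predict exactly how much albumin your filter would pass, but I am fairly sure the background would compromise sizing. I would float the lipoproteins away from the plasma proteins by ultracentrifugation at 1.063 g/mL, then exchange them into PBS, treating both diets identically. Take one spare sample through to a grid first, to confirm clear edges and a workable particle density.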